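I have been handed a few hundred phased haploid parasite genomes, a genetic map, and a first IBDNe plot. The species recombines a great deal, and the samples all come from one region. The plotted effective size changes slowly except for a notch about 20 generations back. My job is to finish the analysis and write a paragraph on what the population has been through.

These data arise when two genomes inherit the same stretch from one ancestor. Recombination shortens such stretches to an average of 50/g cM after g generations, and IBDNe fits a history to their lengths. Sampling can also catch immediate relatives, whose segments date back less than 1.5 generations. Those can help carve a notch near generation 20 even when every call is right. So I cannot assume either a bottleneck or faulty 2.5 cM calls.

I will start by calling segments with hmmIBD, because alternatives can lose short ones when markers per cM are sparse. Any substitute would need a simulated grid search of marker-density settings to get both error rates low and balanced. My minimum stays around 2 cM. A 4 cM minimum would sacrifice the quality of older estimates and leave the relatives' long segments untouched.

Next I need a case where I know the answer. I will simulate a smooth history with our sample size, recombination rate and marker density, and keep the genealogies. After marking true segments under 1.5 generations old, I will delete them and any calls overlapping them within the same pair. That gives four IBDNe runs: true and called, with and without deletion. If relatives matter, the notch should shrink substantially in the true set too.

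The real genomes are harder because I cannot see segment ages. I will divide pairwise shared length by map length and prune at several levels, reaching the quarter to half that siblings often share. Removing only clones would miss them. Nobody has validated this proxy, and excess pruning can push recent sizes up, so I will tune it on the simulated genomes first.

The supporting simulations are few and idealized, and other groups' findings are mixed, so my own runs must show whether this applies here. My paragraph will give the general trend and call the notch a possible effect of close kin. Any claim of collapse or recovery will wait for independent evidence.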